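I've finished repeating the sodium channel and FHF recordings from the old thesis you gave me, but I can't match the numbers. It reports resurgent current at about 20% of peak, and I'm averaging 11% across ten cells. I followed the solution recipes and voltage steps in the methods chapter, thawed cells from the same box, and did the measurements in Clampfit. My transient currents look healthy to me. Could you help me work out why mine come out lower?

I'd check the measurement first, since it can easily double that ratio. Including persistent current inflates the numerator, and using the transient at +30 mV instead of the maximum shrinks the denominator. If this is Nav1.9, resurgent current peaks around 2 ms, before a separate slow current builds, so starting your cursors late or subtracting the end-of-step current would read low. Run a few original files through your Clampfit analysis, or measure a printed trace. If you get about 11%, you've found it.

If they still give 20%, lower FHF expression is my next guess, because transients can look healthy regardless. Confirm the isoform, then try a fresh transfection with more FHF plasmid, or reselect a stable line. If you're using peptide, make it fresh and allow five minutes of dialysis. Match temperature and time after break-in too.

Send me your ten individual values and a few traces. If everything checks out, we'll report your 11%.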